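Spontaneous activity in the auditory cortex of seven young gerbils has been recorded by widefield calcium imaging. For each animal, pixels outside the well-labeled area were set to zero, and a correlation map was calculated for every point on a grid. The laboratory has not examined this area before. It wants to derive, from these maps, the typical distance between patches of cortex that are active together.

Fit a constant map through each gerbil's mask, using identical settings, before trusting any spacing. The reason follows from writing a map as M(c + p), with mask M, shared correlation c and pattern p. The wavelet transform W is linear, so

W[M(c + p)] = cW[M] + W[Mp].

Even when p = 0, the mask's edges leave cW[M], which has a best wavelength of its own. The constant map isolates this term. Test real against constant-map wavelengths, paired by animal. Unless they differ and patches visibly repeat, spacing remains unestablished, although modules may exist.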